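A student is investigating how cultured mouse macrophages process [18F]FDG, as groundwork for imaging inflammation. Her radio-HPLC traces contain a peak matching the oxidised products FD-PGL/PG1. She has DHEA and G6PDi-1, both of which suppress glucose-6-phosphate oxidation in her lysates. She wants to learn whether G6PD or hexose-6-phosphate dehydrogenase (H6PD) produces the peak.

Knock down each enzyme separately in intact macrophages before assigning the peak.

**1. How should she run and read that experiment?**

She should immunoblot both proteins to confirm depletion, at roughly 72 hours, then label for an hour in 1 g/L glucose. The estimated amount is (peak area ÷ summed peak areas) × uptake per cell. A decrease relative to control cells implicates the depleted enzyme.

**2. If neither drug reduced the peak, would that identify H6PD?**

It would not. Both drugs can boost uptake and FD-PGL/PG1 in cells where depleting G6PD removes most of the product and depleting H6PD does little. Potency against the natural substrate does not forecast even the sign of the tracer's response.

**3. What else must she verify?**

She should test each drug against vehicle in lysates given either FDG-6-phosphate or glucose-6-phosphate (30 mM, with 0.6 mM NADP+, read at 340 nm), since its effect may depend on the substrate. Support comes from limited cancer cell work, and findings elsewhere conflict, so her own macrophage results must decide.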